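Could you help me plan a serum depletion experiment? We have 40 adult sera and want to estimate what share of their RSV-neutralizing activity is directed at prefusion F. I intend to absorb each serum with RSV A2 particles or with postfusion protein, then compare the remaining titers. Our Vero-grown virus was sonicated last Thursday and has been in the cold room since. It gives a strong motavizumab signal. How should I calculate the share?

The usual approach treats unfixed particles as a prefusion absorbent, but sonication and a few refrigerated days can leave almost no prefusion F. Motavizumab binds either conformation, hiding the loss, so you would underestimate the share. Obtain virus harvested near 60 hours, clarified cold and never sonicated. Absorb that day, or fix immediately with roughly 0.05% formaldehyde for 12–24 hours at room temperature and dialyze into high salt. Evidence for that dose is limited, so confirm prefusion-specific AM22 binding. Once absorption is complete, subtract the titer left by particles from that left by postfusion protein, and divide by the unabsorbed titer.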